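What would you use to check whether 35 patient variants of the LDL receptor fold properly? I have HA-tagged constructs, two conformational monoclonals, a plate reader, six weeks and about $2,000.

I'd use a cell-based ELISA in 96-well plates, comparing binding of each conformational antibody with the HA signal. Misfolded LDL receptor is usually retained in the ER, so surface delivery and antibody binding together make a good folding screen. With the constructs in hand, your budget should cover it.

Seed HEK293T cells on poly-D-lysine and transfect about 100 ng DNA per well, in triplicate. Put wild type, empty vector and, if available, a known retained variant such as G544V (G565V counting the signal peptide) on every plate. At 48 hours, stain live cells on ice with each antibody separately, wash, fix and detect with an HRP secondary and TMB. Measure total HA in parallel permeabilized wells. Keep 1 to 2 mM calcium in the buffers and avoid EDTA, because the receptor's fold depends on calcium.

Subtract the empty vector signal and express everything relative to wild type. Normal total HA with little surface signal suggests retention, while normal surface HA with loss of both monoclonals suggests misfolded receptor that escaped. Losing just one antibody may only mean that the variant touches its epitope. If your tag is cytoplasmic, or endogenous receptor gives too much background, capture the receptor from mild detergent lysates on anti-HA plates and detect with the monoclonals instead. Solubilization and capture may hide folding defects, though, so before calling a variant folded from lysate alone, confirm that both monoclonals bind it on cells, using an LDL receptor-deficient line if needed.

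Spend two weeks titrating antibodies, DNA and any lysate into the linear range, two running three independent transfections, and two confirming abnormal variants by anti-HA western blot. If you screened lysates, blot the variants that passed too. The mature receptor runs near 160 kDa and the precursor near 120 kDa, so mostly precursor supports ER retention. That blot is also a workable fallback for all 35.

A variant that passes can still be defective in LDL binding, internalization or recycling, so don't call it benign. Any leftover money is best spent on fluorescent LDL uptake for those variants.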